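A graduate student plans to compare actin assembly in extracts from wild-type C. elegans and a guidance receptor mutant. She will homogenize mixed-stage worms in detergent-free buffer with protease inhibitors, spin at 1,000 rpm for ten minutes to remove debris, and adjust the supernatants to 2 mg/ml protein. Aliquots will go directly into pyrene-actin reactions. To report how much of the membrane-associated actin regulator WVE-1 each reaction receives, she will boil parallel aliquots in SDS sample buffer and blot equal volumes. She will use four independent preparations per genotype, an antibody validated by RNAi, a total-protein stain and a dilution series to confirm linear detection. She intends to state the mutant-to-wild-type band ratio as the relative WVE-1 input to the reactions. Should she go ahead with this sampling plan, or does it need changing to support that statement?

A membrane-associated protein in a detergent-free homogenate will be spread among several fractions. Some WVE-1 will be soluble, some will sit on small membrane fragments, and some will remain with cuticle, unbroken tissue and large debris. A spin at 1,000 rpm is gentle in an ordinary bench rotor, so we expect most small membranes to stay suspended, but some WVE-1 will probably be discarded in the pellet. A guidance receptor mutation could even change that share by altering recruitment to membranes.

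Whether this matters depends on the claim. If the student wanted to report WVE-1 abundance in whole worms, unequal losses could mislead her. Her claim, however, concerns what the reactions receive, and both the reaction aliquot and the blot aliquot are taken after the spin, from the same adjusted supernatant. Anything lost in the pellet is missing from both. The same reasoning covers differences in developmental stage between the cultures, which might explain a change in input but would not make its measurement wrong.

Next, consider whether the two aliquots could diverge after they are taken. One goes directly into the reaction, with no further spin or filtration to remove membranes. The other is boiled in SDS, which should release WVE-1 from membranes and from its partner proteins. Boiling can aggregate proteins with many transmembrane segments, but WVE-1 associates peripherally, so that is not a particular concern here. The blot should therefore count both the soluble and the membrane-bound protein that the reaction receives.

The remaining ways for a band ratio to mislead are already covered. RNAi validation supports the identity of the band, the dilution series guards against saturation, and the total-protein stain reveals uneven loading or transfer. Four independent preparations per genotype show how much the ratio varies from one extract to another. Equal volumes are also the right basis for comparison, because the extracts are at the same protein concentration and are delivered to the reactions by volume.

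We can be confident that the sampling matches the statement. She should go ahead as planned and report the mutant-to-wild-type ratio as the relative WVE-1 input to the reactions.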